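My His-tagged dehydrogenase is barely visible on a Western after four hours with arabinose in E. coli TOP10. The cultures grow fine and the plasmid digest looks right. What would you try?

I'd first try more arabinose in glucose-free medium, since weak induction is the easiest likely cause to fix. Induce fresh transformants in LB at an OD600 of about 0.5 with 0.002, 0.02 and 0.2% L-arabinose, sampling at one, two and four hours. Check the bottle, because D-arabinose won't induce.

Blot whole cells boiled in SDS buffer beside the soluble and pellet fractions, with an uninduced sample and a known His-tagged protein. That one gel separates most of the possibilities, and a faint positive control means the antibody or transfer needs attention.

If you have been loading cleared lysate, your protein may be in the pellet. In that case, use less arabinose and induce overnight at 18 to 20°C. Smaller bands or a signal that fades with time suggest proteolysis, so harvest earlier or try BL21-AI, which lacks OmpT and is deficient in Lon.

If the whole-cell signal stays weak throughout, suspect the construct or poor translation. Send the plasmid for sequencing now, since a digest won't reveal a faulty ribosome binding site or an out-of-frame tag. For a gene rich in rare codons, supply the tRNAs with pRARE or order a codon-optimized version. My fallback would be an N-terminal His-SUMO or MBP fusion in a T7 vector in BL21(DE3).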